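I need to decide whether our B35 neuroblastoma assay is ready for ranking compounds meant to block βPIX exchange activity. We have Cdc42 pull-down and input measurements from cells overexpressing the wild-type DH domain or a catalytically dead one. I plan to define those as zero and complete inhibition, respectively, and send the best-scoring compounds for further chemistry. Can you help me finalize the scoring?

Before ranking anything, add tag-only cells and divide each fragment's pull-down/input ratio by theirs. Your "complete inhibition" standard may actually stimulate Cdc42: dead DH domains can still bind myosin II, apparently unleashing endogenous GEFs that it normally inhibits. That would shrink your window and distort every score. Published experience is mixed, so check your B35 cells by immunoprecipitating βPIX via a non-DH region and looking for a fall in myosin IIB per βPIX. If both fragments activate similarly at matched expression, rank compounds with a purified-protein exchange assay instead.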